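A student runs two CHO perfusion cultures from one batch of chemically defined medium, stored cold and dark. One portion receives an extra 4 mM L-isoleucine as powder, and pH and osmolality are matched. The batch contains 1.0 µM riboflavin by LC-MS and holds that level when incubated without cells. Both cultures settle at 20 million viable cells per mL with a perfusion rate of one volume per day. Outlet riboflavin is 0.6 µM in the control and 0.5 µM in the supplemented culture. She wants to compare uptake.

Identify the additive first, since that decides whether one inlet value can serve both cultures.

Question 1. Does this supplement give her reason to distrust the shared value?

It does not. That concern arises with millimolar branched-chain keto acids. Keto isoleucine can, on limited evidence, remove over half the riboflavin from fresh medium while leaving thiamine essentially unchanged despite adduct formation. Each finished medium then needs its own assay. She added the ordinary amino acid, which has no keto group, so the batch measurement serves for both.

Question 2. What are the uptake rates?

Use q = D × (Cin − Cout)/Xv, multiplying the perfusion rate by the concentration drop and dividing by viable cell density. The density is 20 billion cells per liter. Drops of 0.4 and 0.5 µmol per liter give 20 nmol per billion cells per day for the control and 25 for the supplemented culture.

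Question 3. How should she read the difference?

She can report 25% higher cellular uptake in the supplemented culture, subject to the usual checks of assay precision and replication.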